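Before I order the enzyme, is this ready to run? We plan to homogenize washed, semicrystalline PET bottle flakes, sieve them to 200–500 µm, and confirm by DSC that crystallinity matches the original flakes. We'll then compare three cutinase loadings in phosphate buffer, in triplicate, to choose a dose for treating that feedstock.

Mechanical treatment followed by a crystallinity check does raise a question, because chains can lose mobility without crystallizing. In amorphous PET, grinding can turn mobile amorphous material into a rigid form that resists enzymes, probably through frictional heat. There, you would also compare the heights of the heat-capacity step at the glass transition.

That problem depends on processing appreciably shifting the balance between the fractions. Your bottle flakes are already semicrystalline, and the fractions in such flakes change little on homogenization. The powder should therefore be a fair stand-in for your feedstock, provided that you homogenize it to the same size for treatment, since intact flakes digest far more slowly. Keep your routine crystallinity check, order the enzyme, and compare the three loadings as planned.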